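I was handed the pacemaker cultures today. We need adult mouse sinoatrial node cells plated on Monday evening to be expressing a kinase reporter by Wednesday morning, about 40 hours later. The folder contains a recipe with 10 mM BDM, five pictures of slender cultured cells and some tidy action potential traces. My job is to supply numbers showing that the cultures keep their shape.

Five pictures cannot tell me about a dish. I should actually expect shortening and rounding in BDM, just as in plain medium, with a few photogenic exceptions. I'll use 20 µM (S)-nitro-blebbistatin to hold both length and spindle fraction, since 6.5 µM blebbistatin holds length but sacrifices some spindles.

Labs don't all agree, so I'll divide each isolation among all four conditions. At 0 and 40 hours, I'll image random fields, trace midlines and calculate the percentage of cells that are elongated, including rounded cells in both measurements.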